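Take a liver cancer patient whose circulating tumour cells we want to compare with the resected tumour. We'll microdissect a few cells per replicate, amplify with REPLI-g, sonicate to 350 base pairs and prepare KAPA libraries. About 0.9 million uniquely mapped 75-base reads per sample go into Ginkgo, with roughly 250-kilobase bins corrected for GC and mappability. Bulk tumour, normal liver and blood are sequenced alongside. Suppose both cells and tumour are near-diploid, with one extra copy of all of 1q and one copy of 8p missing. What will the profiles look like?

Let's start with the counts, since we are reading only about 2% of the genome. Spreading 0.9 million reads over roughly 11,000 to 12,000 bins gives about 80 reads per bin, with sampling noise near 11%. Three copies give about 120 reads and one copy about 40. Individual bins will sometimes mislead us, but we have roughly 400 usable bins on 1q and 170 on 8p. Sampling error on either arm's average is around 1%, against a 50% shift, so sparse sequencing will neither hide nor invent changes this large.

Next we ask what differs between the cells and the bulk samples. Only the few-cell samples depend on REPLI-g amplifying a handful of templates, and it does so unevenly. GC correction removes part of that bias, but random over-amplification and dropout remain, and dividing by unamplified liver or blood would not cancel them. We should therefore expect considerably more scatter than counting predicts, including some false short segments. To erase our gain, though, amplification would have to depress the whole of 1q by a third, and to erase our loss it would have to double all of 8p. Mostly local fluctuations are unlikely to do that, especially with several cells pooled. A badly degraded or failed sample could, but it should look erratic across the genome.

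Finally, our bulk tumour includes normal stromal and immune cells. At an illustrative 70% purity, we would see about 2.7 and 1.3 copies, which shrinks the steps without moving them.

So we expect matching profiles in the circulating cells and tumour: a baseline at two copies, 1q raised towards three (ratio 1.5, log2 +0.58), and 8p lowered towards one (ratio 0.5, log2 −1). Normal liver and blood should be flat across the autosomes. The amplified profiles will be noisier, and we should not trust their small private segments, but both arm changes should be clear.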